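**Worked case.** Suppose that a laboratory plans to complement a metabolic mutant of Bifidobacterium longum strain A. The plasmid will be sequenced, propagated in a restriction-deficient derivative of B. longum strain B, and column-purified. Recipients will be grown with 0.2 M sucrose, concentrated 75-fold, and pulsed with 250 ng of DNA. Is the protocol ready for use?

Notice that the producer and the receiver belong to different lineages. Disabling a producer's defences makes it easy to enter, but it still writes its own lineage's marks on DNA. Elsewhere those marks may protect the wrong sequences, and they probably serve as targets for enzymes that recognise modified bases.

The plasmid here will bear strain B's methylation and face strain A's restriction systems. Moreover, 250 ng is a dose suited to matched DNA. Colonies may be scarce or absent, which could be misread as a sign that the complementing gene is harmful.

The protocol needs revision. Methylation by a different strain of one species can depress transformation below the unmethylated level, so partial protection must not be presumed. A restriction-deficient donor is the first choice when it derives from the recipient and keeps its methylation. Strain B's derivative would need evidence of compatibility, from methylomes or from a direct comparison in strain A. Lacking that, the laboratory should retransform the sequenced plasmid into dam⁻ dcm⁻ E. coli, purify it from that host, and raise the dose to 0.5–1.5 µg per 100 µL of cells.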